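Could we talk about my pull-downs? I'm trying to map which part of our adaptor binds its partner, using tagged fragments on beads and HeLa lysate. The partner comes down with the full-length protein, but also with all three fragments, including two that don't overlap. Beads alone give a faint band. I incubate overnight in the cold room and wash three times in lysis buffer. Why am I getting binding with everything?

My best bet is that the partner is sticking nonspecifically to your baits or their tag, helped by the long incubation and mild washes. Beads alone show some stickiness already, but they underestimate the background on beads coated with protein. The quickest test is to run the tag alone and an unrelated tagged protein at the same molar loading as your fragments. Blot for an abundant nonpartner such as GAPDH or tubulin too.

In that same experiment, cut the incubation to one or two hours and use about 2 to 5 µg of bait with 0.5 mg of lysate. Spin the lysate hard, preclear it on beads, and block the bait beads with 1% BSA. Wash five times with 0.5% NP-40, comparing 150 and 300 mM NaCl, and move the beads to a fresh tube before eluting. You want conditions where full-length still binds and the controls are blank.

If the controls are clean but every fragment still binds, the fragments may be misfolded, since cutting through a domain exposes sticky hydrophobic surfaces. Heavy chaperone bands around 60 or 70 kDa are a clue. Check your boundaries against an AlphaFold model and recut in the linkers.

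Nucleic acid can also bridge proteins, especially if your fragments are basic or the partner binds RNA or DNA. Treat one sample with Benzonase and 2 mM magnesium chloride, and see whether the binding disappears.

Two separate fragments could also both be right, because adaptors often have several contact sites, and a fragment that dimerises can bring down endogenous adaptor with the partner attached. If binding survives the cleanup, test purified partner to see which contacts are direct. Then delete or mutate each candidate site in the full-length protein, as losing binding there is your most convincing map.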